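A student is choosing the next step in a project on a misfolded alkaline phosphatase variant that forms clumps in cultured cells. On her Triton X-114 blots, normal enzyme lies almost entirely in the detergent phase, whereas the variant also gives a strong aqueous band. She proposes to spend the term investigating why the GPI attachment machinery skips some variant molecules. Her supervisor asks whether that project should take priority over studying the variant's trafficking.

**1. Do the blots justify a project on failed anchor attachment?**

They do not yet justify it. A substantial minority of an aggregated protein can stay aqueous despite being anchored, probably because its lipid is buried. She must denature the lysate before the first separation. If she denatures only the detergent fraction, she will already have set aside the molecules on which her proposal rests.

**2. What experiment should come first?**

She should lyse a 35-mm well in 400 µL of 2% Triton X-114 in PBS for 30 minutes on ice, clear it at 16,000 × g for 2 minutes at 4°C, and save some for native partitioning. For each reaction, 120 µL lysate stands with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature.

Next she adds 150 µL of the 2% buffer and 1,000 µL of 0.1% Triton X-114 in PBS, warms to 37°C for 10 minutes, and spins unchilled at 21,000 × g for 10 minutes. Discarding the aqueous phase thoroughly is essential, because 0.5 M guanidine can prevent cleavage by the phospholipase PIPLC. Adding 550 µL of the 0.1% buffer to the remaining 50 µL leaves about 0.04 M.

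She chills the tubes until clear, incubates with or without 8 U PIPLC for 2.5 hours at room temperature, and separates again. Each phase receives 30 µg BSA before methanol/chloroform precipitation, boiling in SDS buffer and blotting in equal proportions.

**3. How should the outcome guide her choice?**

If denaturation moves the aqueous material into detergent and PIPLC then depletes that phase, her evidence for failed attachment disappears, and trafficking is the better project. A persistent aqueous band keeps her proposal open, although this qualitative test cannot measure an unanchored fraction. If neither the variant nor an endogenous anchored protein responds to PIPLC, she should wash again and check the enzyme before choosing.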